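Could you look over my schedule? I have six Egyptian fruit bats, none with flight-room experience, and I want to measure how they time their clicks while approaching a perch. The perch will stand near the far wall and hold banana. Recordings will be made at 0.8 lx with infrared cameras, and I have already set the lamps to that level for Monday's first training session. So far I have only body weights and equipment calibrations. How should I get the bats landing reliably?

Turn the lamps up before Monday. Naive Egyptian fruit bats may never reach criterion at 0.8 lx, although they can land well there once the room is familiar. They probably learn the layout by sight, which reaches farther than sonar, and later draw on memory.

Start at about 28 lx, with the perch fixed in its final, marked position. Put inaccessible banana elsewhere so that smell does not give it away, and let the bats explore until they feed. Then release them from varied places, with three minutes of rest after landings. Keep each bat in the light until it succeeds on 80% of trials on two consecutive days.

Next, drop to 0.8 lx, move nothing, and retrain to that same standard before recording. Expect more circling. Count landings after repeated approaches as successes, and note direct ones separately.

Leave slack in the schedule, because the evidence is thin and bats with little lit practice may transfer slowly. If one stalls, extra lit sessions or gradual dimming are sensible, though untested.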